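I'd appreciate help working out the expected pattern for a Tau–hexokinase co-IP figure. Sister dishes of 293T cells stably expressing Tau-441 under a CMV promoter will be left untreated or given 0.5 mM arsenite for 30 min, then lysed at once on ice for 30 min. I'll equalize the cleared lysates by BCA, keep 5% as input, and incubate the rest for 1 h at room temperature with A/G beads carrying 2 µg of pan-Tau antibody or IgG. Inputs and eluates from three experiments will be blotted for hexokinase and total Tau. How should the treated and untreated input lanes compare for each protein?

Your inputs report how much of each protein is in the cleared lysate, so the first question is whether arsenite could raise Tau abundance and bring down more hexokinase simply by providing more bait. The CMV promoter can respond to stress, but 30 minutes is very short against a Tau pool that turns over across many hours or longer. Even doubled synthesis would add only a few percent, as a rough estimate, and 0.5 mM arsenite actually suppresses translation strongly through eIF2α phosphorylation. With immediate lysis, there is no recovery period for expression to rise. Hexokinase is likewise too stable to change appreciably.

Arsenite could also move protein into material lost during clearing. A visible change would require a substantial fraction to become insoluble, however, whereas newly formed liquid condensates generally disperse on dilution into detergent lysis buffer. I would only pursue the pellets if an input band reproducibly fell.

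Draw the treated and untreated inputs at essentially equal intensity for both total Tau and hexokinase. Altered phosphorylation may shift or broaden the Tau band slightly, so quantify the whole band region. Any change in association should appear in the eluates as a change in hexokinase relative to recovered Tau, with little of either protein in the IgG lanes.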